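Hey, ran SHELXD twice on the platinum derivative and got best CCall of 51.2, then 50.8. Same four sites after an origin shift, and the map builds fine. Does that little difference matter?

No, it doesn't matter. SHELXD starts from random trials, so a difference of 0.4 in CCall is ordinary variation, and the origin shift is just an equivalent description of the same substructure. Finding the same four sites twice and getting a buildable map is the real confirmation.

Keep the run you've already built from and carry on with refinement. Just avoid mixing sites, phases or coordinates from the two runs unless you first put them on the same origin, which csymmatch will do for models.

If you refine against the derivative, keep Friedel pairs separate and refine the platinum occupancies, since soaked sites are rarely full.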